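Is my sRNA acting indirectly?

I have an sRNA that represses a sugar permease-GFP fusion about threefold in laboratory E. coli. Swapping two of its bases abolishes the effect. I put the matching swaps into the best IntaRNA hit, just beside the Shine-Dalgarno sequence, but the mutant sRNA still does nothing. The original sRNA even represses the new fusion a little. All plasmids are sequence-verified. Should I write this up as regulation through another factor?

Best answer: Call it inconclusive for now. Those two sRNA bases may pair at two places on your mRNA. You would then have broken two duplexes and mended one, while leaving the other available to the original sRNA. That could explain both observations even if your hit is correct.

Mask that hit and rerun the prediction over the entire leader and first codons, using the 10–15 sRNA bases around your swap. Look by eye too, allow wobbles, and keep weak matches away from the ribosome-binding site.

If a candidate turns up, draw its duplex and change the two bases facing your swap, preserving the Shine-Dalgarno core, start codon and folding. Make one fusion with only those changes and, crucially, one with all four. Run all four fusions with empty vector and each sRNA, dividing each fusion's vector signal by its signal with sRNA.

If only the four-change fusion responds well to the mutant and escapes the original, both sites contribute. Confirm that by gel shift. Nobody knows how common this is, so if there is no candidate or still no rescue, consider misfolding, a wrong prediction or your indirect factor.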